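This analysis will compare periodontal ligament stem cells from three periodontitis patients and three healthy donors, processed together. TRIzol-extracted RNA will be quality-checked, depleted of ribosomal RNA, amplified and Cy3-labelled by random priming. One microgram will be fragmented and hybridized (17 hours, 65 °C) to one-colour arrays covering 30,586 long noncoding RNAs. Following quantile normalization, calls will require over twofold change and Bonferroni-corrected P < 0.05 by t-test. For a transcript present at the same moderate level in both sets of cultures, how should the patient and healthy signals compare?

A false difference that survived good RNA and array quality checks would have to arise from a step that treated the groups differently. Amplification, labelling and hybridization all have sequence-dependent efficiencies, but the same transcript meets the same probe and dye in every sample. With joint processing, those biases should largely cancel. A moderate signal is also clear of both background and saturation.

Quantile normalization is the step most able to hide an error, because it forces the distributions to match. If a large share of transcripts moved in one direction in patient cells, an unchanged transcript could be shifted the other way. Producing a twofold artefact would require a sweeping change, which is unlikely between cultures of the same cell type grown alike.

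Residual noise is very unlikely to pass the calling rule. Bonferroni correction requires P below about 1.6 × 10⁻⁶, corresponding to a t statistic above 40 with three donors per group. That will miss many real differences, but strongly protects an unchanged transcript.

The normalized patient and healthy signals should therefore be about equal, with a ratio near one and a log2 fold change near zero, and the transcript should not be called differentially expressed.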